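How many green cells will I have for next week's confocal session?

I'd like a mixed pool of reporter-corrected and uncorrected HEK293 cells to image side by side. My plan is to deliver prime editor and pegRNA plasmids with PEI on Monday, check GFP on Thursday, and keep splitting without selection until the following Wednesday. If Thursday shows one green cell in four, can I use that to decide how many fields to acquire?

Best answer: Expect considerably fewer than one in four by Wednesday. The edited share of an unselected HEK293 reporter pool shrinks after the 72-hour mark, and PEI is particularly bad for this. Corrected cells keep their edit, and once sorted and recovered they grow as fast as the others. Most likely, the cells that swallowed the most reagent and DNA die or stall, and their neighbors fill the dish.

Before Monday, get Lipofectamine LTX, FuGENE 6 or TransIT-LT1 and use it in place of PEI. You will start with a higher green fraction and lose less of it, though you will still lose some.

Keep replicate wells on the same splitting schedule as your imaging dishes. Read them on Thursday and again on Wednesday morning. If they have dropped by more than they differ from one another, Thursday's number is an overestimate of what you can image.

Seed spare dishes, book time for extra fields, and set the final field count from Wednesday morning's fraction.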